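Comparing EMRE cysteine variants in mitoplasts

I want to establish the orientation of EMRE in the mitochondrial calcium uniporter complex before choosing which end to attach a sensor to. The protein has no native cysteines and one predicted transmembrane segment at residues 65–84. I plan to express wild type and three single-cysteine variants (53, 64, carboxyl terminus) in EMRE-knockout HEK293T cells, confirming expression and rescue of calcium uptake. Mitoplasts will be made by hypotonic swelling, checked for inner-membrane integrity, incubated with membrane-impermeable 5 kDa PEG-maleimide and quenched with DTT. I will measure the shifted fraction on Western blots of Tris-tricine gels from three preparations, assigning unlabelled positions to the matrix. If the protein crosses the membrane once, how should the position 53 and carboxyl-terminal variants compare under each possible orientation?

With the outer membrane broken and the inner membrane intact, PEG-maleimide can reach only the intermembrane-space face. Position 53 lies before the transmembrane segment and the carboxyl terminus lies after it, so a single crossing puts them on opposite sides. An exposed cysteine will gain 5 kDa, often appearing as more on a gel, which is easy to resolve on a protein this small.

A cysteine could also escape labelling because it is packed against MCU or covered by the MICU proteins. For that to reverse your assignment, however, the outside cysteine would have to be buried while the matrix cysteine was somehow labelled. Your integrity check and DTT quench make the latter unlikely. Burial alone would leave both variants unshifted, which you would recognise as uninformative, and partial obstruction would only weaken the positive signal. Position 64 deserves less weight because it sits at the membrane boundary and could react poorly in either orientation. If neither 53 nor the terminus labels, a detergent-treated aliquot would help establish whether they can react at all.

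The two variants should therefore give opposite results. If the amino terminus faces the matrix, the carboxyl-terminal variant will show a substantial shifted fraction while 53 stays essentially unshifted. If the carboxyl terminus faces the matrix, 53 will shift and the carboxyl-terminal variant will not. Wild type should never shift, and 64 should follow 53 to the extent that it is accessible. I expect the first pattern, which fits the established arrangement of EMRE with its acidic tail in the intermembrane space. A carboxyl-terminal sensor would then face that space, while a matrix sensor would belong at the mature amino terminus, after the targeting sequence's cleavage site.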